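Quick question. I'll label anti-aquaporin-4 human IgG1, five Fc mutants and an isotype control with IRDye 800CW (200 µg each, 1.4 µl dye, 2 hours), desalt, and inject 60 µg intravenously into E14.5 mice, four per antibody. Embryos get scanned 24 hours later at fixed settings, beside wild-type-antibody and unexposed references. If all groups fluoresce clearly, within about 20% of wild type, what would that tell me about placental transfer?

If this result misled you, the likeliest hidden step would be labelling, since your references don't reveal each conjugate's brightness. But to disguise a severalfold transport defect, a mutant would need severalfold more dye, in just the compensating amount. Nearly identical IgGs labelled under the same conditions should differ much less. Absorbance at 280 and 780 nm will let you correct the modest variation.

The scanner also sees dye whether or not it remains on antibody. Residual free dye would have to dominate every group to flatten real differences, which is unlikely after desalting, because this charged dye crosses membranes poorly and clears rapidly from the mother. It would become a serious suspect if a mutant known to lack mouse FcRn binding were equally bright. A fluorescent gel of embryo lysate would settle that.

With unsaturated scans of embryos freed from placenta and membranes, I would conclude that all the antibodies reach the embryo to a broadly similar extent over 24 hours. None of the five mutations substantially blocks transfer, and the isotype result shows that aquaporin-4 binding isn't required. Differences of around 20% remain unresolved. Describe it as maternal-to-fetal transfer in mice, where much of the IgG crosses through the yolk sac.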